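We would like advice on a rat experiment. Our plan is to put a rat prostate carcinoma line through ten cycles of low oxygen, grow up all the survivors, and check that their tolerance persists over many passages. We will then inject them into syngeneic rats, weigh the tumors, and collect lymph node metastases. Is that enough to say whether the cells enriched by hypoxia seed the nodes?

You also need to identify the cells in those nodes. A stable trait can coexist with many cells genetically like the starting line, and such cells can supply nearly all the tumors. That happens with invasion-selected MDA-MB-231 cells in mice, and it may or may not carry over to your rats.

Before injection, find a heritable marker that distinguishes enriched from parental-like cells, and make sure you can tell both from host tissue. Look for a ploidy or copy-number difference. Failing that, barcoded, characterized clones are worth trying. Measure the two shares in an aliquot of the injection suspension, then among the cancer cells of every primary tumor and involved node.

Whether missing cells are inherently poor at forming tumors or merely lose out in company, a node without them cannot be credited to them. If they vanish and you want to test them alone, try purifying them, rechecking hypoxia tolerance, and injecting a separate group.

For this cohort, claim nodal spread by the enriched cells only where you recover them from the node.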